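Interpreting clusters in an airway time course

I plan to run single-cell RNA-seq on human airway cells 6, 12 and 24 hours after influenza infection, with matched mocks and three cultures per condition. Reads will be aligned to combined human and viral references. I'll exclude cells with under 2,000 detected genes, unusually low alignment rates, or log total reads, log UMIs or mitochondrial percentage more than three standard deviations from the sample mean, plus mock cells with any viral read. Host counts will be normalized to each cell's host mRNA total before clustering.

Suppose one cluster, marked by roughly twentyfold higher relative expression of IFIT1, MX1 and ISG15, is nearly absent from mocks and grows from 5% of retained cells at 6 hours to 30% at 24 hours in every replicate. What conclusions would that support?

Your cells first have to survive dissociation and filtering, where dying or heavily infected ones are preferentially lost. That changes the denominator, but turning 5% into 30% by loss alone would mean discarding nearly 90% of the other cells while sparing this cluster. That is unlikely and would be obvious in your yields. Removing mock cells with stray viral reads shouldn't select against interferon responders.

Next, RNA from broken cells can enter other droplets. This raises background broadly, so it is a poor explanation for a distinct twentyfold cluster.

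Finally, host shutoff shrinks the total you normalize to, making spared transcripts look induced. To produce twentyfold, it would have to remove about 95% of host mRNA while sparing IFIT1, MX1 and ISG15, and such cells would mostly fail your 2,000-gene cutoff.

You can conclude that infection reproducibly induces an interferon-stimulated state whose share of retained cells rises about sixfold between 6 and 24 hours. The twentyfold figure is relative expression, and the cluster may include both infected cells and bystanders. Its viral reads and interferon transcripts will help you establish which cells are infected and which are producing the interferon.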